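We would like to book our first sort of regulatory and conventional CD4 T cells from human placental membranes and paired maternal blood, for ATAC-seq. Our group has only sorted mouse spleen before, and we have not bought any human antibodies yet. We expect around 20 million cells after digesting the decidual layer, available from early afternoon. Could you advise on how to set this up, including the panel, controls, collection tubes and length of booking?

Book three hours from about 4 pm if digested cells are ready at 2 pm, and run one practice sample first. Ficoll the blood that morning. Use a gentle collagenase digest, checking that CD4, CD25 and CD26 survive, then enrich on a density gradient and filter.

Buy CD45 BV510, CD3 FITC, CD4 BV421, CD25 PE, CD26 APC, CD127 BV711, CD45RA PE-Cy7 and a near-infrared viability dye, with CD8, CD14 and CD56 on APC-Cy7 for exclusion. Confirm these against the sorter's filters and titrate them. From blood, sort CD25hi CD127lo Tregs and CD25lo CD127hi conventional cells. In decidua some Tregs express CD127, so sort CD25hi CD26lo Tregs and CD25-low/intermediate conventional cells, leaving a gap between the gates. Take CD45RA-negative cells from both tissues, since decidual T cells are mostly memory.

Bring unstained cells from each tissue, single-stained beads, a dead-cell control, and CD25, CD26 and CD127 FMOs. Confirm FOXP3 and Helios on a separate fixed aliquot. CD26 may not separate better in every lab, so use the practice sample to compare both Treg gates for purity and recovery of FOXP3+ Helios+ cells, and recheck on your first few donors.

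Use a 100 micron nozzle in purity mode, collecting into chilled 1.5 ml low-bind tubes containing 300 microlitres of medium with 10% serum. Expect thousands to low tens of thousands of decidual Tregs. Aim for matched inputs of around 5,000 cells, and allow two hours for Omni-ATAC that evening, washing out any DNase beforehand. Purified tagmented DNA can be frozen.

If tissue arrives late, hold it and the blood overnight and sort next morning, keeping handling consistent across donors.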